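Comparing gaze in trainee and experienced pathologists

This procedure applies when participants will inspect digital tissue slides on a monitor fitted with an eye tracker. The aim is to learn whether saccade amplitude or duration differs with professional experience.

Excluding bad recordings and comparing means overlooks unequal loss. In children's ADHD comparisons during virtual search, adjustment can make saccade differences inconclusive even with losses mostly around 1% or less. Check pathologists too.

1. Compare percent invalid samples by group and task, because cutoffs permit imbalance.
2. If unequal, whatever the reason, fit with and without that covariate, because gaps could distort saccades.
3. Report both estimates and intervals, because neither is proven more accurate.
4. Since weakening cannot establish an artifact, describe differences that fail adjustment as entangled with tracking quality.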